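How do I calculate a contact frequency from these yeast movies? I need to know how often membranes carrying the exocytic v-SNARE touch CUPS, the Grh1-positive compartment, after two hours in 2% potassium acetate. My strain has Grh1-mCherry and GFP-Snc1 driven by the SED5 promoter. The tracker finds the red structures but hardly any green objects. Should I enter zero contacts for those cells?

**Best answer:** No, because your reporter cannot reveal those contacts. At low expression in acetate, Snc1 is diffuse in almost every cell, while Snc2 stays bright on remodeled trans-Golgi membranes. Put one GFP on Snc2's N-terminus, at its own locus under the SED5 promoter. Confirm the compartment in your background with a companion strain carrying the integral marker Drs2-3xmCherry, since starvation can dislodge peripheral markers. Then film Snc2 and Grh1 in whole-cell stacks every ten seconds, and divide cells showing contact by cells filmed. Expect brief contacts in a small minority.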